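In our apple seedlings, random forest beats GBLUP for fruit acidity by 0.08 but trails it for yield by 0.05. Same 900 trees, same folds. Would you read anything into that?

Yes, tentatively, because it fits the biology. Apple acidity is strongly influenced by major loci, notably Ma1 on chromosome 16 and Ma3 on chromosome 8. A forest can concentrate on markers near a few large loci, so it can win even when their effects are purely additive, and it can capture dominance too. That edge fades as loci multiply, whereas GBLUP's even shrinkage suits a polygenic trait like yield. With 900 trees, though, either gap could be partly noise, especially the 0.05.

I'd check it in this order:

1. Repeat five-fold cross-validation about ten times and examine the paired differences. Bootstrap the held-out predictions, by family if you have enough, for a rough interval, since folds aren't independent.
2. Add Ma1 and Ma3 markers to GBLUP as fixed effects, coded as genotype classes to allow dominance. If the acidity gap closes, those loci explain it. If you have to find the markers by association, do so within each training fold.
3. Calculate accuracy within families, since pooled correlations reward predicting family means. Hold out whole families if you want to predict new crosses.

If the pattern holds, use GBLUP for yield and GBLUP with the major loci for acidity, with BayesB as an alternative if you lack good tagging markers. Should the forest still win, use it to cull seedlings. It may rank parents better too, but check against progeny means first, because any nonadditive part of its gain isn't reliably passed on. For acidity, also check which model best places seedlings within your acceptable range, since forest predictions tend to be compressed towards the mean.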